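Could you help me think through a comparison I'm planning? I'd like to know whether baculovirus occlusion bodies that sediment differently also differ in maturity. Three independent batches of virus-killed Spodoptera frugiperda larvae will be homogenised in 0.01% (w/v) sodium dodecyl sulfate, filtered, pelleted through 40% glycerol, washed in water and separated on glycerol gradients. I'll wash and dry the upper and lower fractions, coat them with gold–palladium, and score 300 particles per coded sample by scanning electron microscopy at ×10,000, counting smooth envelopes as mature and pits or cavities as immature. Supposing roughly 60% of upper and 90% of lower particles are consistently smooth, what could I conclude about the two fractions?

I'm using surface texture as a stand-in for maturity, so I need to ask whether the preparation could create pits or hide them. The detergent comes to mind first, because SDS can disrupt occlusion bodies when it is concentrated, hot or combined with alkali. Here, though, 0.01% is about 0.35 mM, roughly twentyfold below its critical micelle concentration in water and a tenth of a concentration routinely used to clean these particles. Larval protein and lipid will bind some of it too. Both fractions meet it before separation, so it would have to pit nearly a third of one population selectively to create this gap. That seems very unlikely.

Next I wonder about hidden pits. The lower fraction comes from stronger glycerol, which barely evaporates and could leave a smoothing film. But glycerol mixes freely with water, so thorough washing removes it, and a film thick enough to matter should show as bridges between particles. The gold–palladium adds roughly 10–20 nm to both samples, too little to fill virion-sized cavities a hundred or more nanometres long, which I can resolve at ×10,000.

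The remaining handling looks mild for a dense protein crystal. Water washes won't dissolve it, and drying is unlikely to carve discrete cavities. Filtration and the glycerol cushion may lose some clumps or very small particles, which limits my percentages to the recovered population without creating a difference between its fractions.

I would conclude that sedimentation is associated with morphological maturity. The lower fraction is enriched in mature, smoothly enveloped occlusion bodies, with about 10% immature against 40% in the upper fraction. Both remain mixtures, and most upper particles are still mature. The images alone wouldn't tell me whether size or density drives the separation, or whether the fractions differ in infectivity.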